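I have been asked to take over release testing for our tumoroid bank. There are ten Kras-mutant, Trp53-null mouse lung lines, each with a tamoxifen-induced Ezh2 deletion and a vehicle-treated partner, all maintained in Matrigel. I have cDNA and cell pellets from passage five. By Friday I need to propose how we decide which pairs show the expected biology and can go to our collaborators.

My instinct is to require a rise in Hoxa10, but that expectation comes from flat cultures. These lines live in Matrigel, where Hox promoters should retain H3K27me3 even after most of the mark has gone. With that rule I could throw away ten perfectly good knockouts.

I will make the pellets decide release. A passing line must have lost EZH2 protein and show much less H3K27me3, relative to total H3, than its partner.

For the cDNA, I need a gene that loses its methylation in this format, and the lineage factor Foxp2 is my best choice. I will run Hoxa10 too, but if neither partner amplifies, I will write "not expressed." Substituting a Ct of 40 would only manufacture a fold change.

The basis for all this is narrow, so I want CUT&RUN on a couple of pairs to see whether our Hox peaks persist while Foxp2 peaks shrink. The shipping note should also warn that growing the cells on plastic, or adding an EZH2 inhibitor, may change which genes respond.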